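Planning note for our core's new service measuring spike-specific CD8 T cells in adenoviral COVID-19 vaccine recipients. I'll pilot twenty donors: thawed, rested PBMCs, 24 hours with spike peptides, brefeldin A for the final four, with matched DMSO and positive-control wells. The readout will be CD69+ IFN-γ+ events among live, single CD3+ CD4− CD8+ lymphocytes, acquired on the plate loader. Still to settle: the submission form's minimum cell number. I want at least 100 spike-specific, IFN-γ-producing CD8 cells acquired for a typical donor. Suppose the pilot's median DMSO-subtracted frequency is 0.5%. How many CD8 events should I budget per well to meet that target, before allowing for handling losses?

Dividing 100 by 0.005 gives me 20,000 CD8 events, provided the whole 0.5% is spike-specific. My gate actually registers CD8 T cells that express CD69 and accumulated IFN-γ during the last four hours. Neither marker tells me that the cell's own receptor recognized a peptide.

Dead cells, doublets, NK cells and CD4 cells are dealt with by the gating. Spontaneous activation is covered by DMSO subtraction, and the positive control will reveal unresponsive samples. Responses to the adenoviral vector should not contribute directly, since the wells contain only spike peptides.

The timing is harder to dismiss. For twenty hours before brefeldin A, true responders, including CD4 cells, can secrete cytokines and activate monocytes. The resulting cytokines can induce both CD69 and IFN-γ in unrelated memory CD8 cells and especially MAIT cells, many of which fall inside my gate. Because that cascade starts only in the peptide well, DMSO subtraction leaves it intact. Twenty donors would give me a better estimate of the same mixture.

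Would that alter the form? If half the signal were bystander activation, purely as an illustration, 20,000 events would contain only 50 of the cells I want, and I would need 40,000. That outweighs the counting noise of about ten cells in a hundred. Some true responders may also have stopped producing IFN-γ before the block, but I cannot assume the errors cancel. Nothing in the present pilot tells me the bystander share, so any multiplier would be a guess.

There is a real risk that 20,000 events would fall short, and I won't put that minimum on the form yet. I'll add a six-hour peptide and DMSO pair to the pilot, with brefeldin A from the start to suppress cytokine relay, and use that format for the service. My budget will be 100 divided by its median background-subtracted frequency, which comes to 20,000 only if the 0.5% holds up.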